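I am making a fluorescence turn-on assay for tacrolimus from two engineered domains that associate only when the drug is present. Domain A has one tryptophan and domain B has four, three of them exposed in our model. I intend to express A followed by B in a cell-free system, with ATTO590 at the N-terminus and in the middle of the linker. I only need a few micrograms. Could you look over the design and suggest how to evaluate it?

Put B first and keep only the N-terminal dye. Tryptophans quench on contact, so B is the better neighbour. A linker dye helps some antibody sensors, but here it may add quenching that binding never releases, weakening the response however little protein you need.

1. Build a short tag with one amber codon, about eight flexible residues, B, about fifteen flexible residues, A and a C-terminal tag. Purify through that last tag to remove truncated chains.
2. Try ATTO520 first.
3. At equal sensor concentrations, measure fluorescence with solvent alone (F0), with saturating drug (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden).
4. Calculate the ceiling, Fden/F0, and the fraction released, (Fsat − F0)/(Fden − F0). If the ceiling is near one, change the dye or its position. If it is high but little is released, work on release, perhaps by varying the spacer.
5. Titrate the drug and fit a four-parameter logistic curve.

Expect brightening well below the ceiling. These preferences come from one other domain pair, so test the reverse order too if you can.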